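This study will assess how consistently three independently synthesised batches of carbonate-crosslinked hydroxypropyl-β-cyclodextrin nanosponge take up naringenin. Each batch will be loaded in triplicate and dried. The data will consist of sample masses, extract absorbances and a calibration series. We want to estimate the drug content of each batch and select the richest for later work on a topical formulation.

Preparation will be fixed in advance because it has a very large effect on the outcome. Although water favours cyclodextrin binding, a freeze-dried aqueous supernatant carries only about a tenth of the naringenin loading of solid filtered from an ethanol soak. All batches will therefore be loaded from ethanol, with no aqueous arm.

Carrier at 5 mg/mL will be stirred with naringenin at 10 mg/mL in absolute ethanol for 48 hours, protected from light. The solid will be filtered off and held at 25 °C for 72 hours to dry. From each preparation, 20 mg will be sonicated for one hour in 10 mL of ethyl acetate and stirred overnight. The clarified extract will be diluted as needed and read at 288 nm.

With D as the milligrams of drug extracted, percentage loading will be 100 × D / (20 − D), inclusive of surface drug. We anticipate values of roughly 20%. We will report the mean and standard deviation for each batch and advance the one with the highest mean, using the same ethanol procedure to supply the formulation work.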